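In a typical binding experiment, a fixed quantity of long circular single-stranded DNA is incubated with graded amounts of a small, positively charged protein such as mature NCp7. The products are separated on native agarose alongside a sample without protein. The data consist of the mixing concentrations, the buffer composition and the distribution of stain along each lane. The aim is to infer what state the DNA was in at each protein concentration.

Begin with one molecule. Its speed depends on its charge and on the resistance it meets in the gel. A basic protein adds mass and cancels charge, which is why binding is usually equated with retardation. Yet a long single strand is an open coil. When NCp7 bridges its segments, the reduction in size can outweigh both effects, so the complex runs ahead of free DNA.

Now allow molecules to meet. Compaction happens within a circle, whereas the slower process of aggregation requires particles to collide and fuse. Dilution therefore suppresses aggregation preferentially, and the mixing ratio alone cannot predict the pattern. The procedure follows from these two processes.

1. Calculate both concentration and ratio. Nucleotides in µM are approximately 3 × DNA in ng/µL. Compaction peaks near one protein per 8–10 nucleotides, or about 0.30–0.38 µM protein for 1 ng/µL DNA.

2. Limit fusion by incubating 1 ng/µL circles in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. Higher concentrations, excess protein, low salt, omitted magnesium, longer incubation and linear templates promote aggregates.

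3. Titrate from zero through saturation, expecting mobility to rise before smearing begins. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, then stain it.

4. Locate the free circle and any linear contaminant in the control. Assign faster bands to compact complexes, slower bands to probable coating, and trailing smears or well signal to probable aggregation. Judge an unmoved band against the entire series.

5. Test the assignment by diluting at a fixed ratio, which should move signal from the smear into the fast band. Verify individual compact particles by light scattering or atomic force microscopy.

This argument does not predict migration distance, and shrinkage does not always prevail. NCp15 retards DNA, while NCp9 accelerates it at low ratios but aggregates readily. Support comes chiefly from one protein family on long circles, so determine thresholds anew for other systems, and do not apply the prediction to short oligonucleotides or duplexes.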